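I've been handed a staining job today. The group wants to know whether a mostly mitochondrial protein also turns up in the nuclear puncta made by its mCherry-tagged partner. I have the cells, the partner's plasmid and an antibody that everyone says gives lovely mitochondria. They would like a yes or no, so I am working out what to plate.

What would blank puncta tell me? The antibody might work everywhere except there. I could stain for mCherry, but that might pass while my target's epitopes stay buried. I need puncta that I know contain the target. I'll tag it with GFP, remove its mitochondrial targeting sequence, keep its epitopes, and run the same antibody on those cells in far-red. Only if staining follows GFP into the partner's puncta will I report a negative. Otherwise, a blank means undetermined. Evidence for this failure is slim, but these coverslips let me check.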